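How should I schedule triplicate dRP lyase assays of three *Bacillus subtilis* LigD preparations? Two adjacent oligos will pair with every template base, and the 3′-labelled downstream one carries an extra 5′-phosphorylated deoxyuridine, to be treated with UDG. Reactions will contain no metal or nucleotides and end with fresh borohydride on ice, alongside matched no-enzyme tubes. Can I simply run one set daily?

**Best answer:** Most people would worry about the fragile deoxyribose phosphate (dRP) falling off unaided, but your reduction step and blanks cover that.

I looked harder at the minimal mixture, since an activity can fade when supporting contacts are taken away. A protein fragment purified under unfolding conditions, for example, can lose much of its grip at one binding site, possibly because the structure aligning that site never returns.

LigD's apparent support is an upstream DNA end touching the downstream duplex. On gapped UDG/APE1 substrate, withholding metal and nucleotide prevents filling and hides its lyase. But your oligos already cover every template base. There is nothing to fill, and release itself needs no metal.

Keep your buffer and run all three preparations side by side on each of three days. Correct each set against that day's blanks, then report the mean and spread.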